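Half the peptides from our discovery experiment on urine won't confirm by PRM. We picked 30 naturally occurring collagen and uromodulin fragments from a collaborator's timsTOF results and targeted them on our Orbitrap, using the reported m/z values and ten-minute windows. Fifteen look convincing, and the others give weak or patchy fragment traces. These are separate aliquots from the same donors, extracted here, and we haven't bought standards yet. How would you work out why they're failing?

My first suspect is the transfer of retention times, since even ten-minute windows can miss peptides on a different LC system. Plot your times against theirs for the 15 successes and predict where the failures should elute. Then run a pooled extract with just those failures, unscheduled and split over a few injections, with a full MS1 scan and 120 to 250 ms fills.

While that runs, get their annotated spectra, charges and intensities. Recalculate each monoisotopic m/z, and check hydroxyproline counts and positions, since a misplaced site leaves the precursor right but shifts the fragments. Weak original matches may simply be wrong, as searches without enzyme specificity struggle with repetitive collagen sequences.

A clear precursor with poor fragments points to collision energy or misassignment. Try NCE 20, 25, 30 and 35, and include b ions and doubly charged fragments. Add 10 and 15 where the charge exceeds the count of Arg, Lys and His, since the spare proton eases backbone cleavage and short peptides like this can do best in the mid-teens.

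If there's no precursor, check other charge states, then suspect abundance or recovery. Failures that were their faintest signals suggest sensitivity, while mostly early eluters suggest losses during desalting or trapping. Mixed spectra suggest isomers or background that their ion mobility separated.

The most decisive follow-up is running some of their extract beside yours. If only theirs works, adopt their preparation. For whatever remains, buy a few crude synthetic peptides with the assigned hydroxylation and spike them in before rejecting the identifications.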